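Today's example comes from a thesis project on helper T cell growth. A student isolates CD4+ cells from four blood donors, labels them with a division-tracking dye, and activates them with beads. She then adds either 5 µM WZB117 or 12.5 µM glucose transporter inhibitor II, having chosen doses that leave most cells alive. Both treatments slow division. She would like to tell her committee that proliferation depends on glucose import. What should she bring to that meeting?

She should bring dose curves for both respiration and glycolysis, because survival tells her little about selectivity. In these cells, WZB117 can reduce oxygen consumption from 1 µM, although glycolysis stops only near 100. Inhibitor II can reduce it at about half the dose that fully blocks glycolysis. Her two drugs could therefore agree because both impair respiration.

Here is the procedure. She puts activated cells in a flux analyzer, in medium with glutamine and no glucose. She records baseline oxygen consumption, or OCR, and extracellular acidification, or ECAR. Separate wells then receive vehicle or drug at 1, 5, 12.5, 25, 50 and 100 µM, and she watches for about 25 minutes. Pay particular attention to this interval. With no glucose to import, blocked import cannot explain a falling OCR.

Next she injects glucose to 1 g/L, followed by 2-deoxyglucose to 4.5 g/L to verify that the acid comes from glycolysis. Glucose itself lowers OCR, so she compares wells at matching times.

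Now she needs two numbers. Glycolytic inhibition is 1 − ΔECAR(drug)/ΔECAR(vehicle), using the rise after glucose. Retained respiration is OCR just before glucose divided by baseline OCR, all divided by that same ratio for vehicle.

A dose passes only if it strongly inhibits glycolysis while respiration and viability stay within vehicle variation across her donors. It must also pass in her culture medium over the full exposure, since serum and glucose may shift potency and prolonged treatment can be toxic.

She should be ready for every dose to fail, especially with WZB117. She then treats the drug as inhibiting both pathways and turns to glucose withdrawal with add-back, or to galactose. She can also ask whether a respiratory inhibitor, matched to the OCR drop, slows division equally.

These thresholds rest on limited evidence, direct mitochondrial inhibition is unproven, and laboratories differ. Run the curves on your own cells.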